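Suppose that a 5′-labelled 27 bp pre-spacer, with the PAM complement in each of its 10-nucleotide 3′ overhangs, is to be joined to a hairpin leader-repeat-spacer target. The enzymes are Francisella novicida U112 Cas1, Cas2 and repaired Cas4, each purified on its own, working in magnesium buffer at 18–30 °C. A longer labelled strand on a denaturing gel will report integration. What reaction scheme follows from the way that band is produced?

The band requires two events: the overhangs must be shortened, and Cas1–Cas2 must join the shortened DNA to the target. As a simplifying assumption, write the product as P ≈ S × c × s × j. Here S is the starting pre-spacer, c is the fraction cut, s is the fraction of that escaping degradation, and j is the fraction of survivors joined.

Cas1 at 1 µM blocks detectable cutting by 5 µM Cas4. Simultaneous mixing thus puts c near zero, and P is undetectable however active the integrase is. Cas1 may bind Cas4 or shield the DNA, but either way cutting must precede its arrival.

Free Cas4 also degrades DNA, lowering s. Weak bands accompanied by substrate loss therefore suggest trying a shorter incubation or smaller dose. Nothing in the expression requires accurate cutting, so claims of PAM removal or correct orientation need junction sequences.

The resulting scheme restores the bands. Incubate about 10 nM pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C, then add 1 µM Cas1, 10 µM Cas2 and 150 nM target for 30 minutes at 30 °C.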